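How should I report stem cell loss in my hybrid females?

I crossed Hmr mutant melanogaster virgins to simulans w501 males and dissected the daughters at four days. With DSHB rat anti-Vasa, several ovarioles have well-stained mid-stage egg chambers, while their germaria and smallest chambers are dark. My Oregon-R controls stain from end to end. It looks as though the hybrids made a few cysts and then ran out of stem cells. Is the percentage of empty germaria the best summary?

Those small, dark egg chambers are the clue, because an egg chamber should contain germ cells. Your antibody recognizes melanogaster Vasa only, and hybrids like yours have shown just simulans Vasa until after stage 3. The dark germaria may be occupied too. That timing has not been checked widely, so stain more ovaries with the monoclonal plus an anti-Vasa verified on germaria of each parent species. Report occupied over total germaria using the second antibody. For now, your images establish only that the tips lack detectable melanogaster Vasa.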